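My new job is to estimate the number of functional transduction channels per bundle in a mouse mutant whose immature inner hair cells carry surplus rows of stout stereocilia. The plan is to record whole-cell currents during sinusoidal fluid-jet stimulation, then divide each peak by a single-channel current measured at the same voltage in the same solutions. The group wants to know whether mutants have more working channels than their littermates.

My count is N = I/i, so any shortfall in the maximum current I becomes missing channels. In Gipc3-knockout inner hair cells around postnatal day 10, which also have surplus rows, a sinusoid gives a normal-looking maximum, yet gives more after an excitatory step. Most likely the sinusoid alone leaves usable channels shut. The addition could come from the surplus rows, or from ordinary rows responding better once the step alters adaptation or mechanics. I should check for the same shortfall here.

A harder jet can split the rows, so I'll keep the amplitude moderate and put a step toward the tallest row between two identical bursts, in both genotypes. I'll interleave pairs lacking the step, check recovery with a small stimulus before and after, and drop sweeps following any separation.

I'll tabulate both mean currents, their ratio I₂/I₁, and the counts I₁/i and I₂/i, marking a count as a minimum if its peaks never flatten. If the gain needs the step and the bundle recovers, I'll compare genotypes using I₂/i, without assigning the added channels to particular rows.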